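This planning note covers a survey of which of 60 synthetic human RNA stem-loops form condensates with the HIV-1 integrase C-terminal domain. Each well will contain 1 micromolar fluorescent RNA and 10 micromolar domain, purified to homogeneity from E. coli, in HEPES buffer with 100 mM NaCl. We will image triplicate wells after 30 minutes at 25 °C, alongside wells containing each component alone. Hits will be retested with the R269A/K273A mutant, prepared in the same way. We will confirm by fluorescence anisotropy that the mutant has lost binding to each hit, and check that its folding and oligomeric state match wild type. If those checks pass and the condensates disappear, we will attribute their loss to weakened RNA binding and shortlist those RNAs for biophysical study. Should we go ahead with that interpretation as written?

My first question is whether the wild-type and mutant wells would differ only in their grip on the added RNA. Misfolding and altered oligomerization are covered by the planned checks, and anisotropy would establish lost binding. The single-component wells exclude either preparation condensing by itself.

Could the substitutions also weaken contacts between proteins? Removing two positive charges might, and a dilute oligomer measurement could miss that. Still, with RNA-dependent condensation and demonstrated loss of binding, weakened binding is the economical explanation, provided I don't claim it is the only contribution.

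Next I consider what arrives with the protein. This is a basic nucleic-acid-binding domain taken from a bacterial lysate, and homogeneity on a protein gel says little about bound RNA. Wild type could retain some while the mutant sheds it, so identical preparation doesn't guarantee identical contents. With tenfold more protein than test RNA, modest carryover could matter, and a clear protein-only well would not exclude a mixture sitting just below its condensation threshold.

Would that overturn the interpretation? The condensates would still depend on RNA binding, but a stem-loop might merely tip a bacterial RNA scaffold over the threshold, putting the wrong RNAs on the shortlist. This is only a risk, and a thorough purification may already have removed it, but it takes minutes to check.

The fluorescent label could also encourage condensation, although a dye shared across the panel would not readily explain differences between stem-loops. The single time point and buffer limit the scope of the result without invalidating the comparison.

I would go ahead, with one precaution: measure A260/A280 on both protein stocks before plating. I would accept matching ratios near 0.6, and otherwise repurify both through a high-salt wash and heparin step. With clean stocks and the planned checks passed, I am fairly confident that disappearing condensates would reflect weakened RNA binding and justify the shortlist.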